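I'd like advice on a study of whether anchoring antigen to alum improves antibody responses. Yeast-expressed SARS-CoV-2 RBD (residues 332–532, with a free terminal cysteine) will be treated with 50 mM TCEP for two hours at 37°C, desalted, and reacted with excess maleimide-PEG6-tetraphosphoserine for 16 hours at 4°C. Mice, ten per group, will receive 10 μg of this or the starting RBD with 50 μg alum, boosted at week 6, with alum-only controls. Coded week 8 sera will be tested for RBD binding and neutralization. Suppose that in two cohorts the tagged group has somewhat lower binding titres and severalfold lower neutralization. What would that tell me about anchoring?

The step I'd examine first is the reduction. At roughly 1 mg/mL, RBD is about 40 μM, so 50 mM TCEP is around a thousandfold excess, whereas freeing a terminal cysteine usually takes a few equivalents for minutes at room temperature. RBD also has four native disulfides. Burial slows their reduction, but two hours at 37°C is likely to open a substantial fraction, including the exposed 480–488 bond in the receptor-binding motif. After desalting, maleimide reacts within minutes, generally outpacing reoxidation, and permanently caps those cysteines. Your comparator escapes all of this.

Anchoring itself could mask or distort epitopes, but a single terminal tag lies away from the receptor-binding motif and should tend to leave it exposed. Untagged RBD also contacts alum. Severalfold losses are more readily explained by misfolded, multiply tagged protein, which would still elicit binding antibodies but fewer against conformational neutralizing epitopes.

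The result would therefore tell you little about anchoring, and repeating the cohort would repeat the likely damage. Reduce with about two equivalents of TCEP for 15 minutes at room temperature, confirm one tag per protein by mass spectrometry after deglycosylation, and check ACE2 binding before and after adsorption. Then compare against identically reduced RBD capped with a phosphate-free maleimide.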